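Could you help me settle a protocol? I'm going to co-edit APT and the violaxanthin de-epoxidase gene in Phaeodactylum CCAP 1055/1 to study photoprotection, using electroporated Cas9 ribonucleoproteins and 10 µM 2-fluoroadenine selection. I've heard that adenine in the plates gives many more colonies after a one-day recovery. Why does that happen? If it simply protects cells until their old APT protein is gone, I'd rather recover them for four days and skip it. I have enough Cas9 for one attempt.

Nobody has shown why it works. Adenine might compete with the drug for APT protein remaining in edited cells, and in that case a longer wait could reduce the benefit. It might instead lessen the drug's toxicity through other purine pathways, and then waiting might not replace it. Your four-day plan would stake the experiment on one unproven explanation.

The benefit after one day is known in your strain, and without the supplement you should expect to lose almost every colony. So keep the short recovery and use adenine.

1. Rest the electroporated cells in 10 ml of drug-free L1 for 16 to 24 hours.
2. Plate them on half-salt L1 with 10 µM 2-fluoroadenine plus 5 µg/ml adenine. Poor wild-type growth at that dose is no reason to lower it.
3. Give them about two weeks at 18 °C on a 16-hour day.
4. Sequence both alleles of both genes.

Then take the confirmed double mutants into your fluorescence measurements, with APT-only mutants as the comparison.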